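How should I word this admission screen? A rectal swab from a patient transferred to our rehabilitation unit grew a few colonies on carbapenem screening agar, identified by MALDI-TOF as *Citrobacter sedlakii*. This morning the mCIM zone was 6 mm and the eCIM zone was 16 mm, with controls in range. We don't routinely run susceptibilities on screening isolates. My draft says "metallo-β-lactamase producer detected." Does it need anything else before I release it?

**Best answer:** Hold that wording. This species carries SED-1, a chromosomal class A serine enzyme. The mCIM uses roughly 500 times the cell density of broth microdilution, so even weak hydrolysis can empty the disk. EDTA plus meropenem may then suppress susceptible cells, imitating inhibition of a metallo-β-lactamase (MBL). Growth on screening agar does not prove resistance.

1. Report the zones with "mCIM/eCIM positive; carbapenemase and enzyme class unconfirmed; susceptibility and molecular results pending." Keep interim precautions.
2. Get carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Resistance with an MBL gene confirms your draft. Susceptibility with negative PCR only suggests a false positive, because producers of the MBL IMP-27 can look the same. **Finish inhibitor tests or sequencing before dismissing the result or lifting precautions.**
3. Repeat the mCIM with imipenem and imipenem-relebactam disks, using known serine and MBL controls from here on. A zone restored by relebactam supports a serine enzyme.
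4. Incubate a 10 µL loopful and a meropenem disk in 400 µL water for two hours, with and without 50 mM EDTA, then plate the disks as usual. This tests EDTA without growth. Compare with the controls instead of applying the 5 mm rule, since this much EDTA probably inhibits the indicator strain.
5. Put EDTA and meropenem disks close together on a lawn of the isolate. Lack of synergy argues against an MBL.
6. Run the mCIM on twofold inoculum dilutions, and MICs from 5 × 10^5 to 10^8 CFU/mL. Rapidly fading inactivation supports an inoculum effect, although real carbapenemases can show one too.
7. If doubt remains, sequence for GES, IMI and missed IMP variants, and check read depth for amplification of the SED-1 gene.

Evidence for this artifact is thin. Its mechanism is inferred, its frequency is unknown and the follow-up tests lack validated cutoffs, so rely on your controls. This species can also acquire real MBLs.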